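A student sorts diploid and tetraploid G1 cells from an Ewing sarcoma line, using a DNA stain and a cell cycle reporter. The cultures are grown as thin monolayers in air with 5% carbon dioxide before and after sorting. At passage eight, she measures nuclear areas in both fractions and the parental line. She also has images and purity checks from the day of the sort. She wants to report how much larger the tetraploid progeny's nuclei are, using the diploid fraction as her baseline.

**Question 1. Is the diploid fraction a suitable baseline?**

Yes. Sorted diploids become a doubtful baseline when they come from a culture exposed to severe hypoxia, such as a day at 0.1% oxygen. Their nuclei can then enlarge over later passages until they resemble those of their tetraploid siblings, although the evidence comes from only one line. Her cells were grown in air throughout, so that cause is absent. Her diploids are already unexposed and matched for passage, and she can proceed as planned.

**Question 2. How should she calculate and present the difference?**

She first finds the median nuclear area of the passage-eight diploids. She then expresses every nucleus in both fractions and the parental line as log2(area / diploid median). Zero represents a typical diploid nucleus, and one represents twice that area. Next, she chooses a single set of bins from the pooled values, wide enough to include the largest nuclei, and plots each population on those bins.

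For each population, she reports the median area divided by the diploid median, together with the proportion of nuclei above the diploids' 95th percentile. If volume doubles while shape stays constant, projected area rises by 2^(2/3). A ratio around 1.6, or about 0.67 on the log scale, is therefore a rough guide to what she might see.

**Question 3. Which routine checks complete the work?**

She compares the diploids' early and late images to confirm that the baseline held steady, and she reviews the purity of the original sort. Because area is an indirect guide to DNA content, she confirms ploidy at passage eight by DNA cytometry or chromosome counts. She also repeats the comparison with independent sorts to see how reproducible it is. She can then report the ordinary tetraploid-to-diploid ratio, with no additional reference culture.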